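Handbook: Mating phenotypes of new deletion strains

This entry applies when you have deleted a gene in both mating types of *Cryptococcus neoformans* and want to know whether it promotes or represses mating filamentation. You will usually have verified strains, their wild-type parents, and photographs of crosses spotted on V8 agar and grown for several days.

Base the call on onset and interior filaments. A mutant lacking a repressor can filament by about 8 hours yet finish with a thinner fringe than wild type, so late photographs can reverse your conclusion.

1. Mix partners equally, matching counts across strains. Pilot dilutions to find one where cells lie apart but wild type still filaments.
2. Tilt the suspension along slides thinly coated with V8 agar to create a sparse interior. Spread each parent alone too, since derepressed strains can filament without partners.
3. Keep slides moist at 26°C under matched lighting, with ordinary spots alongside for comparison.
4. Inspect at 8–9, 18 and 44 hours. Adjust the first look so wild type has barely started, which exposes a head start.
5. Photograph similarly dense interior fields at 100–200× and calculate filaments per microcolony. Record edges separately because their advantage can fade.
6. Read earlier, more numerous filaments as repression by the gene, and later, fewer ones as support for promotion.

Evidence comes from one serotype D regulator, and other labs report mixed results, so check that overexpression has the opposite effect.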